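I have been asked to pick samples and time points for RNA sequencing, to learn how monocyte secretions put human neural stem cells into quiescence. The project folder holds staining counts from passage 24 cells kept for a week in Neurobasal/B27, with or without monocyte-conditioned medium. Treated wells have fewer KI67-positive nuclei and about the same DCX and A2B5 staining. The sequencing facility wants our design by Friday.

My whole design would assume quiescence, and these counts cannot establish it. Neurobasal/B27 can hide differentiation while division still slows, and by passage 24 the glial response may be gone. I could end up sequencing a peculiarity of our culture conditions.

First I'll thaw cells below passage 10 and split them between Neurobasal and KnockOut DMEM/F-12, each with 2% B27. Both get eight days with one conditioned batch, alongside cell-free controls and a known differentiation inducer. If DCX or A2B5 rises with conditioning, I'll redesign the sequencing around differentiation. The booking must wait.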